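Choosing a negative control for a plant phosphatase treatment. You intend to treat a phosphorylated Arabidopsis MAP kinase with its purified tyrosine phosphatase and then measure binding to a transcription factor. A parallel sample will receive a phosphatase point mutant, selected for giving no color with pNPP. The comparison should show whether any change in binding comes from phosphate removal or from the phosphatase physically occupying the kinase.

The weak point is the way the control is selected. Loss of pNPP activity does not guarantee loss of activity on a protein target. The bacterial phosphatase mutant Php1 H64A is blank on artificial substrates, including a phosphopeptide, but still dephosphorylates its partner kinase in vitro. If your mutant behaved that way, both treatments would remove phosphate and you could wrongly blame physical obstruction. Qualify the control on the MAP kinase itself.

1. Purify several mutants with changes at different active-site residues. Within one enzyme, some substitutions can abolish activity on the partner while another spares it.

2. Find conditions in which wild type dephosphorylates the kinase. A starting recipe from the bacterial system is 5 µg of phosphatase and 5 µg of phosphorylated kinase for two hours at 37°C, in 50 µl of 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 5 mM DTT and 1 mM MnCl2. Adjust the buffer and temperature to suit the plant proteins. If wild type fails, fix the reaction before judging any mutant.

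3. Run each mutant beside wild type and a sample without enzyme. Use at least as much enzyme and time as the binding experiment will involve.

4. Probe an immunoblot for phosphotyrosine and for total kinase, keeping the signals below saturation.

5. Divide phosphotyrosine by total kinase in every lane, then divide each result by that of the enzyme-free lane. This is the fraction of phosphate left.

6. Set aside any mutant whose fraction falls clearly below one. It may be slower than wild type, which this endpoint cannot resolve, but it is unsuitable either way.

7. If every candidate removes phosphate, mutate another catalytic residue and repeat the test. Otherwise, take a mutant whose fraction stays near one into the binding experiment as your negative control.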